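How far can the word "specific" be trusted? Ecologists survey the diatom genus Pseudo-nitzschia with PCR primers meant to amplify nothing else. In Arctic water, those primers also match a cold-water diatom of another genus. Its product is of a plausible size, so it enters the species list unnoticed.

Biochemists use an antibody to detect myosin light chain carrying two phosphates. On blots, it also detects a mutant carrying just one. It probably depends mainly on that phosphate, which seldom occurs alone in ordinary samples.

The mechanisms differ, but each reagent earned its reputation where its other target was scarce.

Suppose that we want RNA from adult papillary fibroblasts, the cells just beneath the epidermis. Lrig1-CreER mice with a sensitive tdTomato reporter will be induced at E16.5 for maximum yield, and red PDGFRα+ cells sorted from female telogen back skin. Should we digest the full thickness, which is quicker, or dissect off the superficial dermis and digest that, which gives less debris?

In the first option, one label alone decides which fibroblasts enter the tube. Any unsuspected population that shares a label is collected with the target, and lends it its properties. The reporter corresponds to the primers or the antibody, and strong induction to the unfamiliar sample. Genes of deeper fibroblasts would be reported as papillary genes.

The extent of the problem is a particular fact about this driver. Sparse E16.5 induction marks mainly arrector pili and dermal papilla, but efficient induction is not confined to the upper dermis. It includes many dermal sheath cells, reticular fibroblasts and occasional Sca1+ cells among the adipocytes. Recombination in weak expressers and later mixing are both possible explanations.

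Dissect first, therefore, and section a pilot litter to measure the red fraction of PDGFRα+ cells in each compartment. Check the dissected layer for remaining sheath and reticular tissue, and stain for Sca1 to look for lower dermal cells. Do not substitute Dlk1, whose protein is absent in adults, or purify on CD26, which by then marks most reticular fibroblasts.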